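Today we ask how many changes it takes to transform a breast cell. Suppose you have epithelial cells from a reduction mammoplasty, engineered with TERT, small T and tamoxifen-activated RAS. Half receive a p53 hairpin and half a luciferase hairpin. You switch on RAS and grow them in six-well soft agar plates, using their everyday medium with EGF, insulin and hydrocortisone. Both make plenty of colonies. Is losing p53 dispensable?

You cannot tell yet. Supplied continuously, those three supplements can let cells form colonies despite working p53, leaving knockdown little to add. So wash the cells and replate them with all three left out of both agar layers and the overlay. Keep RAS induced from the start. On day three, restore the supplements, then feed normally and count at about three weeks. Control colonies should become scarce while knockdown colonies stay plentiful. This timing comes from one cell system, so run fully supplemented wells alongside, and describe any difference as p53 dependence after transient deprivation.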